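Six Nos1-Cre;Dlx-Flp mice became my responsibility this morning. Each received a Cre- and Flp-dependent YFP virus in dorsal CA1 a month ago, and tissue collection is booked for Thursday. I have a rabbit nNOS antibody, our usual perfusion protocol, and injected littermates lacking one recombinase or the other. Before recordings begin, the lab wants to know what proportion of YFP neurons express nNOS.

The decision that matters comes before any staining. Our usual 4% paraformaldehyde could cost me about half the positive somata, probably through epitope masking, and I would end up blaming the virus. I cannot count on a shorter post-fix, so the concentration must drop too.

I will skip perfusion, decapitate under deep anesthesia, and immerse blocks in 1% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4. The best duration is unsettled, so I will try one, two and four hours at 4°C and take the shortest that preserves YFP and morphology throughout. Since the evidence is thin, some blocks will go into 4% for staining alongside. All mice should have the same stimulation history.

After prompt washing, I will cut agarose-embedded 50 µm sections and score thin confocal planes. Each mouse gets 100 × double-positive somata / all YFP somata, reported with its fixation. That is a minimum, since some cells stain only in processes. Pyramidal cells should stain too, so they cannot be negative controls. The littermates will test for leak.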